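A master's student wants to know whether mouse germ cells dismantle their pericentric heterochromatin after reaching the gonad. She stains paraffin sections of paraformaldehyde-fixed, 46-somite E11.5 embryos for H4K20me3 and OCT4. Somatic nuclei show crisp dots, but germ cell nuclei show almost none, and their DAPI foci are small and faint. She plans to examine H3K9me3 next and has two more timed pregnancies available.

**Question 1. Most people would first try citrate retrieval or gentler fixation, then believe the result if the germ cells stayed dark. Why does that fail?**

These germ cells need more fixation. Routine preparation can make reduced marks look absent, and citrate alone does not prevent this for H4K20me3. Somatic cells stain normally regardless, so they cannot validate the negative. Altered epitope availability is suspected but unproven.

**Question 2. How should she prepare her next sections?**

She should fix tissue for three hours in ice-cold 4% paraformaldehyde and cut cryosections, because H3K9me3 is unreliable in paraffin. After thawing and washing in PBS comes the essential step: **post-fixing on the slide for 30 minutes at 37 °C**, reasonably in 4% paraformaldehyde. The evidence from sections is thin and qualitative, so she should compare a slide given ten minutes at room temperature.

She then rinses in PBS, skips heat retrieval, and blocks for 30 minutes at room temperature in PBS with 2% BSA and 5% donkey serum. Antibodies against the mark and OCT4 go on overnight at 4 °C, followed by washes, fluorescent secondaries and DAPI.

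**Question 3. What would justify saying that a mark is lost?**

Post-fixed sections and nuclear spreads must both show its absence. For spreads, she dissociates fresh, pooled gonadal regions in a trypsin-like enzyme for six minutes at 37 °C and washes in PBS with 5% serum. The cells dry slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2 before staining.

Keeping imaging settings identical, she compares mean germ cell and somatic intensities across whole nuclei and within above-background regions overlapping dense DAPI. Small DAPI foci do not demonstrate loss, because germ cell pericentromeres cluster less. She should expect H3K9me3 to persist with some reduction, and H4K20me3 to be clearly lower but present.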